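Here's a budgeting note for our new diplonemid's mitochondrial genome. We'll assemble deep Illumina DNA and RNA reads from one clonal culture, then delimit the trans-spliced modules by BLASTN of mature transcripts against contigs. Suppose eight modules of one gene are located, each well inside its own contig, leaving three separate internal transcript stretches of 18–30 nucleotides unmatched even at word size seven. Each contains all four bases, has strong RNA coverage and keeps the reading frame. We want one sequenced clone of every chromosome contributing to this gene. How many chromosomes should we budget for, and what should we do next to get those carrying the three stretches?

The simple count is eight located modules plus three missing ones, giving eleven chromosomes. But an unaltered stretch of 18 to 30 nucleotides should be found at word size seven, assuming a significance threshold suited to short queries. Three assembly omissions seem unlikely with deep reads, although shared repeats can break these assemblies. Strong RNA coverage and an intact frame argue against artefacts, and a clonal culture makes strain differences unlikely.

So perhaps the RNA has changed since it was transcribed. Diplonemids append uridines between modules, but that alone cannot give all four bases. They also carry out A to I and C to U editing, sometimes in dense clusters, with inosine read as G. A cluster at a module's end could destroy every seven-base seed and stop the alignment early. The edited end would then look like a missing module, although its template lies directly beside the match you already have. All four bases can remain if some sites escape editing.

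The other candidate is a run of very small modules, each too short to find. That is possible in this group, but it requires several extra pieces for every gap, so I favour edited ends. Since each located module sits well inside its contig, you already have the flanking sequence needed to tell.

I would budget for eight chromosomes, with moderate confidence, assuming the eight contigs represent distinct circles. Before ordering anything for the three stretches, align each against the DNA immediately beyond its two neighbouring modules, allowing genomic A to match transcript G and genomic C to match transcript T, and allowing the stretch to split between neighbours. Primers copied from edited RNA could fail on the very chromosome you want. Only if a stretch remains unexplained should you search the raw DNA reads for additional modules. Most probably, your eight clones will already carry all three.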